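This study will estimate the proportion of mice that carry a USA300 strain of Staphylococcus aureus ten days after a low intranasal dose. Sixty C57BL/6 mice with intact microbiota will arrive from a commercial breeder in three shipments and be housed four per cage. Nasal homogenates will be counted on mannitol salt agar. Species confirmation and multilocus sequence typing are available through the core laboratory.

The primary outcome will be recovery of the inoculum, confirmed at finer resolution than sequence type. Commercial mice can carry residents that are ST8, like USA300, and may yield only those residents after dosing. The core's tests could therefore show full colonization when none occurred. How often this happens is unknown, so every shipment will have nasal and fecal cultures before inoculation, whatever earlier shipments showed. Isolates will be stored, and carrier cages will be housed and analyzed separately. Each shipment will supply one sham cage.

We will sequence the spa repeat region of 14 random colonies per positive mouse, giving about a 95% chance of detecting a strain that makes up 20% of the population. The stock and baseline isolates will be typed alongside them. Mismatches will count as other strains. Matches will require whole-genome comparison wherever residents share the stock's spa type or baseline status is uncertain.

Inoculum burden will equal total CFU multiplied by the matching fraction. Positive shams and mismatches will be tabulated by cage and shipment. Failure in carriers will not be extrapolated to noncarriers.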